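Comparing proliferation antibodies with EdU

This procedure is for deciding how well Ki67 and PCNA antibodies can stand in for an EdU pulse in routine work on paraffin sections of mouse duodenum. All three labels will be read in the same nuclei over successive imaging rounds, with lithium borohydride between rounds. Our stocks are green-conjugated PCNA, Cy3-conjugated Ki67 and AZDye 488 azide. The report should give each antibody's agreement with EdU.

1. Schedule PCNA before the click. This matters more than any other step. In these sections, AZDye 488 on EdU withstands two 15-minute treatments with 1 mg/mL lithium borohydride and remains bright. A green antibody applied afterward is credited with that fluorescence, so even a poor antibody could seem to find the EdU-labeled nuclei.

2. Stain and image PCNA and Ki67, and save the field positions and settings. Unclicked EdU carries no dye, so these images are independent of the reference label.

3. Treat with freshly made 1 mg/mL lithium borohydride for 15 minutes to bleach the antibody dyes. Work in a fume hood, since the solution releases hydrogen.

4. Revisit the fields at the settings you will use for EdU, and proceed only once PCNA is undetectable. Residual PCNA would also inflate agreement. It is not known whether clicking itself makes a dye hard to bleach, so a strong green antibody cannot be presumed to clear.

5. Click and image EdU. Earlier borohydride treatment does not prevent the reaction.

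6. Assign any additional markers to other channels. Those previously used for Cy3 or phycoerythrin antibodies can be filled again after bleaching, so each later round loses only green.

7. Test any change of azide, tissue preparation or bleach before relaxing step 6, because the outcome under other conditions is unknown. Photograph one clicked section bearing a Cy3 antibody, bleach it as planned, and photograph the same field without restaining, using both the initial and the upcoming settings. Surviving Cy3 calls for a repeat with fresh reagent. Release the channel if labeled nuclei match background at the upcoming settings, and keep it reserved if they outshine unlabeled neighbors.

8. Register the rounds and calculate agreement, taking the PCNA and Ki67 calls from step 2 and the EdU calls from step 5.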